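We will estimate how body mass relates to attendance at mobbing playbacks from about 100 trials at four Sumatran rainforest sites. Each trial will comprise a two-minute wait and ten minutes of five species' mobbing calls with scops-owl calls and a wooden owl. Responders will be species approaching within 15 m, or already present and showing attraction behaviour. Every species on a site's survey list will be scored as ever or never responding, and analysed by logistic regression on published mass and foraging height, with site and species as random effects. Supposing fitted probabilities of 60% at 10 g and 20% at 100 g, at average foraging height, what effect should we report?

The direct reading is that heavier species are less likely to attend. The odds of ever responding are 0.60/0.40 = 1.5 at 10 g and 0.20/0.80 = 0.25 at 100 g, giving an odds ratio of about 0.17. If mass enters the model as its base-ten logarithm, this is a slope of about −1.79, or roughly 42% lower odds for each doubling of mass.

This reading could be undone if small birds simply spend more time near our observation points and are recorded as responders when they would have been there anyway. That would require ordinary presence to be mistaken for attraction often enough to supply much of a 40-point gap. However, a bird already nearby counts only if it shows attraction behaviour, and any other bird has to approach during the playback. The two-minute wait lets us see who is there beforehand, and birds homing in on a speaker and owl, scolding and changing perches, generally look quite different from birds foraging past. An occasional passer-by may be miscounted, but such errors would have to fall repeatedly on small species that never truly responded in roughly 25 trials at that site. The tendency of low-foraging birds to be near the observer is also largely accounted for by comparing masses at the same foraging height.

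Background presence is therefore unlikely to explain a difference this large, and the direct reading holds. We will report that, at average foraging height, the fitted probability of a listed species attending at least once at a site falls from 60% at 10 g to 20% at 100 g. This is a drop of 40 percentage points and a sixfold reduction in odds (odds ratio 0.17), which we will give with its 95% confidence interval from the mixed model.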